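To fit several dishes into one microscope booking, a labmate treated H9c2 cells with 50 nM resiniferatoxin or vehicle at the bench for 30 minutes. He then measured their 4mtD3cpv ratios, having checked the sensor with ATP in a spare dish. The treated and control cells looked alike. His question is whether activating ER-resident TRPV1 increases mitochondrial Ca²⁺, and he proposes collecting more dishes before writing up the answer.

More dishes will not settle this. Switch to mito-R-GECO1, because 4mtD3cpv can report an ATP burst yet overlook the slight matrix increase from gradual ER leakage. Titrate resiniferatoxin toward 10 µM, checking release with an ER probe, since its potency here is poorly defined. Add it during acquisition and watch the opening minutes, because by 30 minutes matrix Ca²⁺ may have fallen below rest. Express each cell's change as a fraction of its background-subtracted baseline, compare with time-matched vehicle, and check that a matrix pH shift does not explain any brightening.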